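What a procedure throws away can decide its result. Brain imagers delete corrupted frames, then often check head motion in those remaining. That check can pass even though estimates of brain connectivity still depend on how many frames each person lost.

Biologists growing adrenal tumour organoids in gel domes can undercount by examining only the dome, because cells migrate and form organoids outside it. The mechanisms differ, but neither inspection covers what was left out.

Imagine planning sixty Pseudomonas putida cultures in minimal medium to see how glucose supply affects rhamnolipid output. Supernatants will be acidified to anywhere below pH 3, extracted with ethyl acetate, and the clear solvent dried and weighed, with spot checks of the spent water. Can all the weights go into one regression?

The solvent is the dome here, and the water test is the falsely comforting motion check. Neither covers the interphase, a layer between the liquids where proteins probably trap the surfactant. Tubes that land near pH 1 will read low, even with over 98% gone from the water. If final acidity varies with glucose supply, extraction losses could masquerade as a biological trend.

Pool the weights only after standardising the extraction. Treat pH 3.0 as a target, since the interphase is slight there and grows with much more acid or much less. Correct overshoots with NaOH before adding solvent. At both low and high glucose, use HPLC and measured volumes to compare the rhamnolipid in the solvent with that in the original supernatant.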